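A cell biologist would naturally assume that blocking an enzyme leaves its amount unchanged. Yet the inhibitor CHIR99021 can deplete its target, GSK3β, for unknown reasons. The phosphorylated-to-total ratio can then rise with no extra phosphorylated protein. Any yardstick that responds to the experiment can mislead like this.

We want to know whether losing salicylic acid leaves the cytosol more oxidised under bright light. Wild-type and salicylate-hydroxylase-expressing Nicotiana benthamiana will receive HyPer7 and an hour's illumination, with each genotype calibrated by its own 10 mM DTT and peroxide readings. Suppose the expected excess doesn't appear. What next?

Both designs trust a reference to behave alike across groups, and when it doesn't, its shift passes for biology.

| Role | Blot | Leaf |
|---|---|---|
| Signal | Phosphorylated band | Illuminated ratio |
| Reference | Total GSK3β | DTT ratio |
| Possible drift | Down | Up |
| Result | Inflated | Understated |

A real excess could thus be erased, and brighter light wouldn't repair the scale.

The upward drift is particular to this system. DTT can oxidise HyPer7 in salicylic-acid-depleted leaves, probably through provoked peroxide production, even when resting ratios look normal.

Next, test DTT against mock at three minutes in every genotype and light condition. Where it doesn't lower the ratio, use cytosolic ascorbate peroxidase without DTT, once it proves to lower the ratio against an enzyme-free control. Otherwise apply wild-type endpoints to both genotypes, provided their maxima are similar, and say that the scale is wild-type-referenced.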